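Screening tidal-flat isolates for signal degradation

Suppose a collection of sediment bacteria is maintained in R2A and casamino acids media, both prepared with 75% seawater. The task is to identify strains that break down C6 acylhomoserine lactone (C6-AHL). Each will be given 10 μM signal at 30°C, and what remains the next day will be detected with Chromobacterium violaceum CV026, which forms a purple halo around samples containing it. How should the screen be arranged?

The customary screen adds AHL straight to each culture and treats a missing halo as degradation. Its flaw here is that these two media can abolish the response by themselves. After a day in sterile medium, the signal gives no halo, so active and inactive strains look alike. The reason has not been established. Alkalinity might inactivate the AHL, or the media might hinder the biosensor's growth or pigmentation. In either case, it helps to separate growth from the assay.

1. Grow each isolate for 24 hours in whichever of the two media it prefers.
2. Centrifuge the culture and draw off the medium. This is the essential step, because it removes the source of the false positives.
3. Resuspend the pellet in 0.5 mL of 1× phosphate-buffered saline (PBS) containing 10 μM C6-AHL.
4. Set up the same solution without cells, and carry it through all the remaining steps.
5. Shake the tubes overnight at 30°C.
6. Spin down the cells, load the supernatants into wells in CV026 agar, and incubate until pigment develops.
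7. Examine the cell-free control first, and score the isolates only if it has a strong halo. Otherwise, check the signal stock, buffer and biosensor, and run the assay again.

This procedure recovers true degraders, though its performance has not been measured alongside incubation in medium. It also throws away enzymes released during growth, so a strain that leaves the halo intact may still possess activity.

Changing the growth medium is seldom a useful shortcut. Marine broth seems compatible with the assay, but most isolates from these two media fail to grow in it. Keep the sediment strains in their own media, expose them to AHL in PBS, and select for confirmation those that lose the halo while the control stays strongly purple.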